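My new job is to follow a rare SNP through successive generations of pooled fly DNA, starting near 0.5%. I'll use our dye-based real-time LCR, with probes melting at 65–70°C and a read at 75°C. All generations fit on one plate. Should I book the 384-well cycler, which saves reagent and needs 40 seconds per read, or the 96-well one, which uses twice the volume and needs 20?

Run-to-run drift would normally be my worry in a time series, but a single plate takes care of it. What strikes me is that the machines keep a live reaction waiting for different lengths of time while they look at it. An enzyme doesn't stop because a step is labelled acquisition, and in a chain reaction whatever it makes by error is inherited by every later cycle.

On the slower reader, my ligase gets twice as long at 75°C. It would probably use that time to join probes caught momentarily on wild-type DNA or on each other. The background would climb towards my early generations, making their frequencies look too high and too alike. I could mistake a steady increase for a lag followed by a sudden rise.

Being 5–10°C above the predicted probe Tms apparently doesn't prevent false ligation during the hold. As little as ten seconds more can cost a factor of three in detection and quantification limits. I can't extrapolate that to twenty seconds across two instruments, but it outweighs the reagent saving.

I'll book the 96-well machine and use its shortest reliable read. I'll also make sure that the 65–67°C probes are distributed one to each strand, next to partners at 69–70°C. Before using any fly pools, I'll run standards and about 25 wild-type samples. The frequency corresponding to ten standard deviations before the wild-type mean Ct is my quantification limit, and I need it below 0.5%.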